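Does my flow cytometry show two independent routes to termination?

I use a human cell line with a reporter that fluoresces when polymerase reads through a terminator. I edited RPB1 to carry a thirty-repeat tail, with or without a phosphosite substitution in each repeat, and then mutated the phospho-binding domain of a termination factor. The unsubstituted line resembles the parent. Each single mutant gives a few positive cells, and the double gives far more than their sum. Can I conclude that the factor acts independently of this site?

Not yet. Human RPB1 has fifty-two repeats, so your brightest line is a triple mutant of site, factor and tail length. A full tail can buffer a combined defect, and two mutations in one pathway can look strongly synergistic once that buffer is gone. Your normal control cannot exclude this. Nor could matching site-only mutants at both lengths, since the factor is intact in all those lines.

Synthesize a fifty-two-repeat tail lacking the site throughout, knock it in at the endogenous locus and remake the double. Run all eight length, site and factor combinations with identical gates and several independent clones. Include the mutant factor on the short, unsubstituted tail, which reveals an interaction with shortening itself.

If background is negligible, take the single-mutant positive fractions a and b at each length. Compare the double with a + b − ab for independence and max(a, b) for epistasis, allowing for variation between clones.

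Let the full-length result decide. Epistasis there supports a shared pathway. Persistent synergy favors separate contributions, though partial-function alleles in one pathway can also synergize. How often length reverses the answer is unknown.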